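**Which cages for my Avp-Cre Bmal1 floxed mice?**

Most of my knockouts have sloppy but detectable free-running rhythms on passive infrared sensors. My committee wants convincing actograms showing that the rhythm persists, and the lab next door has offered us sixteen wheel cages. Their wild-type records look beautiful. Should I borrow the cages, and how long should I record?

**Best answer**

Record four weeks in darkness with your sensors still on, and expect most knockouts to lose their running rhythm. In this genotype, wheel activity typically starts split and long-period, then becomes arrhythmic around days 10–20, although weak home-cage rhythms usually persist.

Run separate chi-square periodograms on each mouse's first and last ten days, because a whole-record test can pass on early cycles alone. Report the fraction rhythmic by window and assay, alongside controls. Labs have had mixed results, so check this in your colony, ideally including littermates without wheels.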